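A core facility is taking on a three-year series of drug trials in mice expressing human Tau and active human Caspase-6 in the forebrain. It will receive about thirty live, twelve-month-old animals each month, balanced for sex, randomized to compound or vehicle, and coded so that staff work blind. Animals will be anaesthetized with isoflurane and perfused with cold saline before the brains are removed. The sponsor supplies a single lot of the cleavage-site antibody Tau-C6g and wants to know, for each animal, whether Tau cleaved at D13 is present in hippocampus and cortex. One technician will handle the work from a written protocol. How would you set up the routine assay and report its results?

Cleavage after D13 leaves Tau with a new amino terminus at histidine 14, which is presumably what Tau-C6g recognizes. The convenient routine would be to stain paraffin sections, but what would show that the stain was Tau? Omitting the primary says nothing about what the primary binds, and every trial animal expresses both human proteins, so widespread labelling would look entirely believable. Any cross-reaction could hide a working drug for three years.

Nothing stated predicts whether that happens. It has been found experimentally for Tau-C6g, though under only one staining protocol, that it labels paraffin sections of mice with no human Tau and hence no epitope. What it binds there is unknown. A denaturing blot is the better readout because it adds size and a direct comparison with known cleaved protein, although in practice the antibody can miss cleaved brain Tau even when the recombinant standard reacts.

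I'd dissect and freeze hippocampus and cortex, then blot about 20 µg of each promptly denatured lysate for Tau-C6g and total Tau. Run Caspase-6-digested recombinant Tau, undigested Tau and wild-type brain alongside, the last to expose cross-reacting bands. Report a coded region as positive only when it has a Tau-sized band that the undigested and wild-type lanes lack. Report a missing band as inconclusive, since this assay's ability to detect cleavage in the living brain is unproven.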